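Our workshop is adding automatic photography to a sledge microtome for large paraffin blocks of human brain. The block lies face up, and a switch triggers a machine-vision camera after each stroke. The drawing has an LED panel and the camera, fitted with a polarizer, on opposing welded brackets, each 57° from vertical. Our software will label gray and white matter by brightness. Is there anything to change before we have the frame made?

Make the panel's bracket adjustable. Your drawing fixes it exactly at Brewster's angle, which suppresses the view into the wax but tends to produce washed-out tissue covered in blade marks. The same optics apply whether the block stands upright or lies on a sledge.

Use 57° as the starting position, with the filter passing s-polarization. Cut until cortex and white matter are both present. Hold the camera and filter fixed, shift the panel a few degrees out of mirror alignment, and aim it back at the face. Capture several settings without cutting again.

Too little shift leaves the marks dominant, and too much exposes tissue below the cut. Tighten the bracket at the best contrast that keeps this buried signal negligible, and let software handle the leftover marks.

Only then should you write the brightness rule, using anatomically identified regions. The shift can flip the gray/white ordering, so recheck whenever the bracket moves. No standard offset is established and the evidence is qualitative, so validate your rig with stained slides and side views of the stack.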